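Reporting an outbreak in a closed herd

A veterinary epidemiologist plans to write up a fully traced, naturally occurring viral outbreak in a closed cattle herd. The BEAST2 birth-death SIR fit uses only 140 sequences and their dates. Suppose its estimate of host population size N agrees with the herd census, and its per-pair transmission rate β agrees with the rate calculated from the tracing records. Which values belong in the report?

The BEAST2 values belong there. Concern arises when a sequence-based fit is the only evidence for N and β. On idealized simulated epidemics, version 2.1.3 with default priors reaches convergence with N roughly five times too high and β typically ten times too low. Results are mixed across laboratories, so an analyst without outside evidence should check the setup against simulations with known values and, by default, estimate that pair by approximate Bayesian computation with a tree-shape kernel.

Here, however, the census and tracing records played no part in the fit. The census confirms N, and the records separately confirm β. That is much stronger support than a believable growth rate, which depends on the product βN and can conceal opposite errors in its two factors. With each factor confirmed independently, a much slower second analysis is unnecessary for this herd.

The epidemiologist should present BEAST2's N and β with their intervals, set the census and tracing figures beside them, and report removal and sampling rates as usual.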